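A low count on an Anaplasma plate reads like a weak inoculum, but it may just be a late count. These bacteria are tallied by the compartments they form inside cells, and the compartments start emptying before a day is out. A protein-synthesis inhibitor, added in time, keeps them full. My note: a tally records only what has lasted until the tallying.

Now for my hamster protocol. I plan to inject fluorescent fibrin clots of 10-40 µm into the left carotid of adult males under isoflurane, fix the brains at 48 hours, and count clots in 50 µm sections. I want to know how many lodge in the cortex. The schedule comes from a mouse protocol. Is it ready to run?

I too am leaving something removable unwatched, and whatever goes in the meantime will look as if it never came. My clots correspond to the compartments, and clearance to their emptying, so I risk underestimating lodging. Mouse timing is no guarantee. Clots can last for days in mice, yet in rats, on limited evidence, ones this small can be undetectable in vessels and parenchyma by 24 hours. For hamsters that is only a suspicion. Nor can I copy the inhibitor, since halting clearance would alter the animal I'm studying.

So it isn't ready. I'll pilot immediately after injection and at 1, 3, 6 and 24 hours, keeping the 48-hour group for comparison. Each dose will include a small, known number of differently coloured polystyrene beads, which don't degrade, and I'll exclude brains with few or none. If clots are being cleared, the clot-to-bead ratio should fall from its starting value. I'll schedule the real count before it does.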